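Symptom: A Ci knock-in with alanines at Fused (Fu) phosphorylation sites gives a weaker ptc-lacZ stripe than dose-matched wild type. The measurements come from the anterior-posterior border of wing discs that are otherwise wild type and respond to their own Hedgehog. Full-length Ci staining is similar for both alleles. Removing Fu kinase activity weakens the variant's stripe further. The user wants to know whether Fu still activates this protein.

Diagnosis: Yes, it does. Fu can inhibit site-deficient Ci when activated kinase is expressed in cells lacking Cos2, but these are normal border cells with Cos2 present. The straightforward reading holds, and the variant retains a partial response.

Action: Divide each stripe's intensity by that of wild-type borders from the same experiment. Subtract the value without Fu kinase activity from the value with it, and do likewise for wild-type Ci. Report the variant's positive difference as its remaining Fu response, and compare it with the wild-type difference to estimate how much was lost.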